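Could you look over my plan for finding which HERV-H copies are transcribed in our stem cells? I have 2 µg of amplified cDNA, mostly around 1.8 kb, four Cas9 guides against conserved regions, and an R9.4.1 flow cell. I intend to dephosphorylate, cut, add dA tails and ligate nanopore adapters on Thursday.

Cap the 3′ ends before you start. Phosphatase spares cDNA's plentiful 3′ hydroxyls, which seem to pick up adapters, leaving most pores occupied but unproductive.

Give your sample two hours at 37 °C in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Heat to 75 °C for 20 minutes and bead-purify. After cutting, remove Cas9 with thermolabile protease for roughly fourfold more data, inactivating the protease before tailing.

Validation is limited, so confirm that hardly any pores show adapter early in the run.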